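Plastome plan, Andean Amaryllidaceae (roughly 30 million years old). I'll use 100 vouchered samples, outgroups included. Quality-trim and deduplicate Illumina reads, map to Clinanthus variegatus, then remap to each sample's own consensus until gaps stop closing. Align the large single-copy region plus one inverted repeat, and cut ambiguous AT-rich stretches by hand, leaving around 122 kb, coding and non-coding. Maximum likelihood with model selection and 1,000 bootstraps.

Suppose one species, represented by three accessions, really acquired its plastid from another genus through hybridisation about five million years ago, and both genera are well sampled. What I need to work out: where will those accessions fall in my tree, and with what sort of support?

A plastome is inherited essentially as one locus, so its tree follows the plastid donor unless processing obscures that history.

Besides positioning reads, the Clinanthus reference can favour similar sequence and leave divergent spacers uncovered. However, plastomes in a group this young should differ by a few percent at most, within ordinary mapping tolerance, and remapping to each consensus reduces the bias further. Mapping also recruits plastid-derived copies from the nucleus and mitochondria, but genuine plastid reads normally far outnumber them, even after deduplication. They would have to dominate much of the consensus to move three accessions.

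Cutting AT-rich stretches removes real variation along with doubtful alignment. Yet at a rough rate of 0.0005 to 0.001 substitutions per site per million years, 122 kb still accumulates about 60 to 120 changes per lineage per million years, ample to distinguish genera.

The three accessions should therefore fall with the donor genus, away from their own congeners, with bootstrap support at or near 100%. They will probably form a clade sister to the closest sampled donor lineage, nested within that genus if its sampled plastids began diverging before the capture, and otherwise sister to it. The tree will show no telltale weakness from hybridisation, so recognising capture requires comparison with nuclear data and the vouchers.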